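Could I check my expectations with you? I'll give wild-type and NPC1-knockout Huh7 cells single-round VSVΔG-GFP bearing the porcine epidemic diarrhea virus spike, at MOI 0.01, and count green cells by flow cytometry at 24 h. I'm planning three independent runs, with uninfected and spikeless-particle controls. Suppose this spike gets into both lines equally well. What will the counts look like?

These particles carry spike on the outside but encode no entry glycoprotein, so they infect once and cannot spread. After entry, VSV's own machinery makes the GFP, and each green cell essentially records one successful entry. At MOI 0.01, that means about 1% of cells, provided the titre was measured on Huh7 under similar conditions.

Could losing NPC1 reduce the signal after entry? VSV gene expression doesn't depend on NPC1, and by 24 h infected cells should be so bright that a modest shift wouldn't take them out of the gate. Is 1% enough to count? Collecting 50,000 cells gives roughly 500 positives, with a counting error of about 4–5%, so yes. Your spikeless particles will show any background from carried-over VSV G.

I'd expect about 1% green cells in both lines, with a knockout to wild-type ratio near one and both controls close to zero. The absolute percentage may move between runs, but the two lines should move together.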